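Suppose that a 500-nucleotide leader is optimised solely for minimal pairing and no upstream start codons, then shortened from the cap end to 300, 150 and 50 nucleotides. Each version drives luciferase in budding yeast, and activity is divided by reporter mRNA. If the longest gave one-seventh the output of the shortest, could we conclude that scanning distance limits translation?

Faster decay of long transcripts is the usual worry, but dividing by mRNA accounts for their abundance.

Consider instead what is being added. A sequence selected for one property acquires others, and longer pieces carry a larger dose of them. Here, selection against pairing skews composition and can enrich short C-rich motifs reported to repress yeast initiation. These probably steepen the decline, so scanning would be blamed for an effect of sequence. Each truncation also presents a different cap end, which may alter ribosome recruitment.

The conclusion therefore would not follow, since accumulating motifs can mimic a length effect. Rebuild the series with the first 45 nucleotides and start codon context fixed, adding length between them. Exclude known repressive motifs everywhere, including junctions. Take both precautions, because their separate contributions are unknown. A roughly twofold loss over this range is a reasonable benchmark, though it rests on one reporter. If the decline remains much steeper, redesign suspect segments at constant length before invoking scanning.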